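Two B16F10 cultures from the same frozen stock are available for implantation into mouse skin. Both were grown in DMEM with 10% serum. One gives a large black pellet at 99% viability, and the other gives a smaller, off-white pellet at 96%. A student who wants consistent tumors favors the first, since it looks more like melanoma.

Use the off-white culture, provided it was never crowded, and replace the black one from frozen stock.

**1. Why is the higher viability a poor reason to choose the dark cells?**

Both cultures meet the 95% requirement, which establishes only that the cells are alive. Blackening suggests overgrowth and a dendritic, probably more differentiated state. Such cells can exclude trypan blue perfectly well and still yield undersized or absent tumors.

**2. How should the student raise the replacement?**

The first split belongs at 50–60% confluence, with three to five passages before implantation. Every passage must stay under 80%, or roughly six million cells in a 10 cm dish. The student should examine each pellet and continue only while it is gray to white.

**3. Does this mean that melanin suppresses tumors?**

That has not been shown, because pigment and crowding rise together. The color guidance also rests on one laboratory's experience. With another medium or subline, the student should use a sparse culture as the color reference and check shade against tumor size before rejecting batches.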